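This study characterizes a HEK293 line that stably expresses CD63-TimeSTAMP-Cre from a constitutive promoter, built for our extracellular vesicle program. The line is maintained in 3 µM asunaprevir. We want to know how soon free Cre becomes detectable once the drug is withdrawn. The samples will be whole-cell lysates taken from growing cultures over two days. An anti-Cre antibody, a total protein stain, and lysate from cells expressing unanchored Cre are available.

The natural first choice is to wash out the inhibitor and follow the free Cre band over time, and that is the right design here.

Washout fails when the material being washed is isolated vesicles. Those produced in asunaprevir remain nearly uncleaved through days of incubation, so vesicles meant to carry free cargo should be made without it. Our samples come from growing cells, which keep translating the construct. Fusion made after the drug clears can cleave normally, whether or not the older molecules ever do. We will therefore run an ordinary time course.

1. Seed matched cultures in 3 µM asunaprevir, at a density that allows two further days of growth.

2. At time zero, wash all cultures three times with warm medium. Return half to 3 µM drug and give the others vehicle alone, so that handling is identical.

3. Collect cells from both arms at 0, 4, 8, 24, and 48 hours, recording viability. Lyse promptly in denaturing buffer to prevent cleavage in the tube.

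4. Blot equal amounts of total protein, with the unanchored Cre lysate as a size reference. Quantify free Cre near 38 kDa and the fusion near 100 kDa from unsaturated exposures.

5. Plot free Cre normalized to total protein against time. Alongside it, plot the cleaved fraction, calculated as free/(free + fusion).

6. Repeat with independent cultures on three occasions. Report the earliest sampling time at which free Cre consistently exceeds that in the continued-drug arm, and show each replicate.

The resulting curve will combine drug clearance, new synthesis, cleavage, and protein turnover. We will describe it as the appearance of free Cre in cells after withdrawal, which is the quantity requested. Band ratios will be treated as approximate, because proteins of such different sizes may transfer with different efficiencies.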